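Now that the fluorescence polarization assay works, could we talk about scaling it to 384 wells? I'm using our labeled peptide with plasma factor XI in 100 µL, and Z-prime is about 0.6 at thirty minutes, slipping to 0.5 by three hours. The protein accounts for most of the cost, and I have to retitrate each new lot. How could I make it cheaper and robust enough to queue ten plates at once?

I'd move to 20 µL in black, low-volume, nonbinding 384-well plates, which cuts protein per well fivefold. Keep your concentrations initially, include 0.01% Tween-20, spin the plates, and reset the gain and read height. Then try the lowest tracer concentration giving about ten times background, with enough factor XI to bind 50 to 70% of it. Going lower on protein usually costs too much window.

Your Z-prime is usable, but smaller wells will eat into the margin, so check the existing time course first. If the bound control's polarization is falling, suspect protein adsorption or peptide cleavage by traces of factor XIa or kallikrein, which could also contribute to lot differences. Growing scatter, especially at the edges, suggests evaporation and calls for better seals. If both controls drift together, let everything reach reader temperature before dispensing.

To separate adsorption from cleavage, follow one sealed plate for four hours with your current buffer, 0.01% bovine gamma globulin as carrier, and factor XI pretreated with 1 mM AEBSF for 30 minutes and desalted. Include a mock-treated sample, and adopt whichever treatment holds the window without changing affinity. Skip AEBSF if your peptide targets the active site.

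For ten plates, stagger the final addition by the read time so each gets the same incubation. At five minutes per plate, even an unstaggered stack finishes well inside three hours. Put 16 bound and 16 free or fully competed controls on each, normalize per plate, and rehearse with control plates first and last, aiming for Z-prime of at least 0.5 in both.

Finally, test and reserve one lot for the whole campaign, stored in single-use aliquots at -80°C, so you only titrate once. Ten plates need about 77 mL plus dispenser dead volume. For a much larger campaign, a recombinant binding domain could be cheaper if you know where the peptide binds.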